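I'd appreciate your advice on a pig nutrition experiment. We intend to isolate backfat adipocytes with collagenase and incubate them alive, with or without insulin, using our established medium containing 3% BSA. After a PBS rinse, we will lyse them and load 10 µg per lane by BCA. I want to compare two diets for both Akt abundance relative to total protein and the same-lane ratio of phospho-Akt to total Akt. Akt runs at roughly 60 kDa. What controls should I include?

Keep BSA for the live incubation until you have validated working without it, but find out how much reaches the gel. Human adipocytes isolated with collagenase can retain albumin through three extra washes. Pig cells may well do the same, so plan for it.

Any retained albumin counts in the BCA assay and the lane stain, lowering Akt per total protein even when loading looks uniform. Underloading cancels in a same-lane phospho-to-total ratio measured in the linear range and far from albumin. Akt lacks that separation, since carryover can give a false band near 60 kDa with some antibodies. Both of your readouts therefore need checking.

1. Take a pilot batch through the full incubation, then add three extra PBS washes before freezing.
2. Combine the cells 2:1 with 1% SDS containing protease and phosphatase inhibitors. Give them 5 minutes at 95°C and 15 minutes of rocking at room temperature, then spin at 14,000 rcf for 10 minutes and save the aqueous layer.
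3. Run 10 µg alongside a purified BSA series spanning 0.03–3 µg, and image total protein.
4. Probe the lysate and standards with each Akt antibody and its secondary. Probe a duplicate strip for BSA.
5. Estimate the albumin in your lane from the standards and divide by the load. For example, 0.3 µg would be 3%.
6. If the share is substantial, try additional washing or normalizing to actin. Neither is an established solution, so remeasure albumin after changing the washes.
7. If pure BSA produces a band near Akt, try another primary or secondary and repeat the check.

For any separate isolation going directly to lysis, omit BSA from digestion and washes, checking yield and integrity initially. For the insulin experiment, start the diet comparison once albumin is a few percent of the load or less and neither Akt probe detects pure BSA.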